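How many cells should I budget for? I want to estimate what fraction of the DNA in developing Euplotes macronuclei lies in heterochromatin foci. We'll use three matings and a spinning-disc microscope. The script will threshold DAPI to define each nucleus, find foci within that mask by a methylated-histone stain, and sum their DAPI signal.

Before choosing a number, notice that one stain decides both which pixels count and how much each contains. Anything that stains weakly is then either undervalued or discarded, and a larger sample only makes the wrong estimate more precise. If your foci take up DAPI poorly, their share will come out too low, and some will vanish from the mask.

I can't say that Euplotes does this. But Tetrahymena's heterochromatin bodies probably concentrate DNA despite looking depleted with DAPI, because an anti-DNA antibody stains them intensely. The cause is unknown, and other dyes may share the bias.

Book a pilot first. Fill holes in the nuclear masks, outline foci from the histone channel alone, and compare DAPI with an antibody to double-stranded DNA, including a DNase control. If they disagree, seek support from FISH for an eliminated repeat, and report relative staining instead of a DNA fraction. Then set your sample size from the variation in that measurement.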